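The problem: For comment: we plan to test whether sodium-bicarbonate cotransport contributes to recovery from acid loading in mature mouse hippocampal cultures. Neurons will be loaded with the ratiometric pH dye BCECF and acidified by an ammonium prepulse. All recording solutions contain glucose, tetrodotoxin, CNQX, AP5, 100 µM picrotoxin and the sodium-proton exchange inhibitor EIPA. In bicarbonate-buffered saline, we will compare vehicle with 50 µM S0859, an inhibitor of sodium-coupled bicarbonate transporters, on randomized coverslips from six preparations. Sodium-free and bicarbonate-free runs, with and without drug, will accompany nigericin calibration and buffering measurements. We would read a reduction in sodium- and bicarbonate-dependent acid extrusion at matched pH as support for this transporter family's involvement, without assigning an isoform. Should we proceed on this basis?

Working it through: The inference depends on whether S0859 could slow recovery without acting on sodium-coupled bicarbonate transport. The most plausible route is imperfect selectivity, since the compound is known to inhibit monocarboxylate transporters, which move protons with lactate. That flux does not directly require sodium or bicarbonate, however, so an effect on it should appear in the ion-omission runs, which include both drug and vehicle. Inhibition of residual sodium-proton exchange should likewise show up without bicarbonate. Glucose also makes it unlikely that the neurons depend heavily on lactate for fuel.

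A second possibility is that the drug changes the acid load or buffering, giving a different recovery slope with unchanged transport. Comparison at matched pH and measured buffering capacity address this, because slopes can be converted to fluxes using total buffering, including the bicarbonate contribution. Optical interference from S0859 or EIPA is also a weak explanation. EIPA is common to every condition, the dye is ratiometric and calibrated, and a drug artefact would hardly require both ions.

Bicarbonate can also leave neurons through GABA-A receptors, and network activity can generate acid, so altered signalling might imitate altered extrusion. Picrotoxin blocks the first route, while tetrodotoxin, CNQX and AP5 suppress the second. Sodium removal could disturb calcium handling and metabolism, which would make that control ambiguous alone, but the main comparison takes place in normal sodium and has separate support from bicarbonate removal.

The remaining question is whether the claim exceeds the evidence. S0859 cannot be relied upon to distinguish electrogenic cotransporters from electroneutral ones or from sodium-driven chloride-bicarbonate exchange, but the proposed reading stays at the family level. It also claims only a contribution, which remains valid even though EIPA removes a normally competing pathway. Six preparations with randomized coverslips provide reasonable biological replication for a substantial effect.

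None of these alternatives is likely to reproduce a drug-sensitive flux that needs both sodium and bicarbonate. Confidence in the design is high, and the experiment should proceed as written.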